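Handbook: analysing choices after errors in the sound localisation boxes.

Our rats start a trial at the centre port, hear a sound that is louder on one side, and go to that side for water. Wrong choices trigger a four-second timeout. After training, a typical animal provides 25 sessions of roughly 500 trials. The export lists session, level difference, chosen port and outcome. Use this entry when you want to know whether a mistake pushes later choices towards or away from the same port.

Make the analysis split by engagement your primary result. Trained rats err rarely, so brief bouts of ignoring the sound and returning to one port can dominate their errors. A pooled fit may then show repetition in rats that switch when attending.

1. Build the history columns first, so that lags always refer to the true sequence. Within sessions, set win_k to the choice k trials ago (right +1, left −1) if rewarded, and zero otherwise. Define err_k likewise for errors, for k = 1 to 7.

2. Fit a pooled reference for each rat: logit P(right) = session bias + sound terms + Σ(a_k·win_k + b_k·err_k). Negative b_k indicates switching.

3. Plot b_k against lag, and repetition probability against error run length. Positive weights that hardly fade suggest a lasting side preference. Rising repetition suggests that long runs come from disengaged bouts.

4. Fit a GLM-HMM, a hidden Markov model with a logistic choice rule in each state, using sound and bias inputs. This is the essential step, because trimming and drift corrections can miss abrupt bouts followed by recovery. Compare one to four states on held-out sessions, since left and right bouts may need their own states. Use multiple initialisations to avoid poor optima.

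5. Call states engaged if they have steep psychometric curves and few easy errors, as these show use of the sound. Assign trials at posterior probability above 0.8 and check other cutoffs.

6. Refit engaged and disengaged trials separately. Report both beside the pooled weights, with intervals across rats and error counts, because engaged errors may be scarce.

7. Repeat step 3 on engaged trials. Also compare your weights with those from simulated state-switching rats lacking history effects, processed identically, because removing repetitive runs can manufacture switching. Sign reversal is not established across tasks, so never adjust states to obtain it.

Keep the pooled fit if one state predicts equally well and both plots are clean.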